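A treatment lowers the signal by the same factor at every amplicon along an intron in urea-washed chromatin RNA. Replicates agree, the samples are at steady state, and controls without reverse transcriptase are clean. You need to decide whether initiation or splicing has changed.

Most people would report reduced initiation. However, chromatin may retain slowly degraded lariats, whose 3'-weighted signal can hide the slope from faster splicing, although this is unlikely in typical long mammalian introns. Tile total RNA too, and inspect the calibrated control first. If it rises toward the 3' end, a rising treated/control total RNA ratio suggests faster splicing. If it declines, that rise suggests slower splicing. Fit both fractions as initiation rate × (remaining transcription time + splicing wait + f × position/lariat degradation speed), fixing the retained fraction f at 1 for total RNA and estimating it for chromatin.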